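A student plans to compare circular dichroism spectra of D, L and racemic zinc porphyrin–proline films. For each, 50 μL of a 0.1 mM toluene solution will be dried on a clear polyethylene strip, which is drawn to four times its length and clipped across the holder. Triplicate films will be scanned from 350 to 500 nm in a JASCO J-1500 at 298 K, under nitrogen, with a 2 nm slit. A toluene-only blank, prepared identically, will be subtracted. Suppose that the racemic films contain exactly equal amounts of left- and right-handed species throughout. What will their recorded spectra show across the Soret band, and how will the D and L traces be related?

The racemic films will probably show an apparent CD signal across the Soret band, around 420–440 nm, even though their true CD is zero. The D and L traces are unlikely to be mirror images. Each will carry a similar artefact on top of its real spectrum, and if that dominates, both could have the same sign.

Equal amounts of opposite enantiomers cancel in true CD, but a flat recording also requires that the sample have negligible linear anisotropy. Drawing polyethylene to four times its length aligns its chains, makes it birefringent and tends to orient the porphyrins it carries. They then absorb light differently along and across the draw direction. This linear dichroism couples with birefringence in the strip and optics and leaks into the CD channel. True CD is typically only about 0.01–0.1% of absorbance, whereas linear dichroism in a stretched film can reach 10% or more, so even slight leakage can match or exceed it.

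The artefact depends on stretching and mounting, so it does not reverse with molecular handedness. The toluene blank cannot remove it because it contains no oriented Soret chromophore, and triplicates mounted alike may simply reproduce it.

The student should instead cast the films on unstrained fused silica, measure their linear dichroism, and record CD at several rotations about the beam and with each film flipped. Changes with orientation reveal an artefact. Averaging these scans reduces it, but may not rescue a strongly stretched film. Once orientation effects are negligible, the racemate should be flat and equally loaded D and L films should give mirror images.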